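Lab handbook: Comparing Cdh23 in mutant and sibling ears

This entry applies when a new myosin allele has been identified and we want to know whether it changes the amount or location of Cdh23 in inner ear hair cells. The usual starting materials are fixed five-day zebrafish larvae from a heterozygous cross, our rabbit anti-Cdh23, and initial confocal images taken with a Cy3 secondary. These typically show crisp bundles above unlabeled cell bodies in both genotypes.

This pattern arises because Cdh23 is concentrated in bundles and sparse on its way there. A conjugated secondary can miss the cell-body pool even in wild type, while weakened transport still labels bundles. A compartment that is blank in wild type cannot reveal a loss, so amplify before calling a mutant normal.

1. After the primary, wash five times for 30 minutes in PBS with 0.01% Tween-20 to remove unbound antibody.
2. Postfix for 20 minutes in 4% paraformaldehyde to secure bound antibody. Rinse and reblock.
3. Add biotinylated anti-rabbit (1:250) overnight at 4°C to provide avidin binding sites. Repeat the washes.
4. Premix Vectastain Elite ABC avidin and biotinylated peroxidase, each 1:100, for 20 minutes. Use azide-free block, because azide inhibits peroxidase. Apply for 25 minutes.
5. Remove free enzyme with at least four 5-minute washes.
6. Develop for 20 minutes in fluorescent tyramide, 1:50 in prewarmed amplification buffer. Each enzyme deposits many fluorophores, making sparse protein visible.
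7. Stop with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20. Wash repeatedly in it to clear unreacted tyramide.
8. Mount in antifade and take roughly 0.8 µm confocal sections through whole cells to cover both compartments.

Pilot on wild type, adjusting antibody dilution and development until cell bodies clearly exceed background without plateauing. Then develop all genotypes identically. Score bundles separately in a parallel Cy3 set, which also preserves fine puncta.

Background rises too, so confirm that cytoplasmic signal falls in Cdh23-deficient larvae. Omit the primary to expose secondary binding and endogenous biotin or peroxidase. Before amplifying another target, inactivate the first peroxidase and block avidin and biotin.

Report relative differences, since nonlinear signal cannot give fold changes. Support for this approach is qualitative and narrow, so compare both stains for each new target.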